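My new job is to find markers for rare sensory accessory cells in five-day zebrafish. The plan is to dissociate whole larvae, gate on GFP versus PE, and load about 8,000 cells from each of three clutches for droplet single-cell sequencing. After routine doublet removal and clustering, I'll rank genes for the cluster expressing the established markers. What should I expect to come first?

I'm relying on one colour to fetch one cell type from a whole animal, and anything else of that colour will ride along. Larvae this old have a differentiated pancreas, and its enzymes can swamp the top of a sorted-versus-whole-animal comparison, probably because some digestive cells autofluoresce or weakly express the reporter.

But that error depends on pooling the passengers' RNA with the target's and calling it one population. Here each cell gets its own barcode. Pancreatic cells differ so much from accessory cells that any I collect should form their own cluster, and I'm identifying mine by established markers, independently of the glow.

I therefore expect familiar accessory-cell genes near the top, with new candidates among them. I'll sort whole larvae as planned and take that cluster's leading genes forward.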